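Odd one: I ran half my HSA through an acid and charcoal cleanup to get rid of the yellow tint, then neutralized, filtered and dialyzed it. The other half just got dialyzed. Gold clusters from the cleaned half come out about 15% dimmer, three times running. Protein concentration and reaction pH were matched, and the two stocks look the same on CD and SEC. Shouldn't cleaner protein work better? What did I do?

You probably defatted it. Acid and charcoal is the classic way to strip albumin's fatty acids, and it also removes stabilizers such as octanoate. Bound fatty acids modestly brighten BSA clusters, perhaps by making their surroundings more rigid or less polar. HSA likely behaves similarly, and CD and SEC can miss the loss.

To test this, add palmitic acid (15 mg/mL in ethanol) to the cleaned stock at 2 and 6 moles per mole of HSA, incubate for an hour at 37 °C, and synthesize alongside both existing stocks. You can also add it immediately after synthesis. Match ethanol and sample age throughout. Compare emission divided by absorbance at the excitation wavelength too, to distinguish less product from less efficient emission.

If brightness returns, keep the palmitic acid or skip the cleanup. Otherwise, check for thiol loss with Ellman's assay. The dialyzed-only material is fine to use, as a yellow tint is normal.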